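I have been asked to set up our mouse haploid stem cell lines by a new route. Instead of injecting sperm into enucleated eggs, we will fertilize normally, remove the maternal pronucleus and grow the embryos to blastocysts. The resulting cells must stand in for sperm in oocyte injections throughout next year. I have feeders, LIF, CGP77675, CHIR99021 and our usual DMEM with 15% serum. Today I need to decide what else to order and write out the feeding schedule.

Either route gives me paternal imprints to protect. Staying in our usual medium is tempting, but H19 and IG-DMR methylation gradually erodes in serum, even with these inhibitors. I cannot simply omit serum, because outgrowths started without it fail to passage. So I will plate on feeders in 15% serum, then move permanently to serum-free N2B27 after one or two passages. Both media get 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF from day one. I will order N2B27 components now and schedule early and late bisulfite checks.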